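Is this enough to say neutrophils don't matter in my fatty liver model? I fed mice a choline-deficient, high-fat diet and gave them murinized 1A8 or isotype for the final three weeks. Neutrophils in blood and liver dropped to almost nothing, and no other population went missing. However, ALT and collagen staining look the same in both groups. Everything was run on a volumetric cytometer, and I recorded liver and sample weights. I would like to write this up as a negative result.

Not yet. Did anything go up? That antibody can boost monocytes, and extra monocytes could keep liver injury going after the neutrophils are gone. Support for the rise is modest, mainly from blood and inflamed skin, and compensation is unproven, but your files can show whether the rise happened.

Convert events to cells per microliter of blood and per liver, allowing for dilution and the portion digested. Avoid percentage of CD45, which rises automatically when neutrophils leave. Count CD115+ blood monocytes and CD11b+ Ly6C-high liver monocytes. Also make sure your neutrophil gate doesn't depend on Ly6G, since coated cells can escape staining. Then work out treated/isotype ratios and their confidence intervals.

If depletion lasted and the intervals rule out a meaningful monocyte shift in both places, write it up. If monocytes are higher, first redo the experiment with something like rat 1A8 and its own diet-matched isotype group. Recount everything, because rat antibody can lose effectiveness over three weeks and isn't guaranteed to spare monocytes. Another null, with liver neutrophils well down and monocytes level, supports your claim. Protection would point toward compensation.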